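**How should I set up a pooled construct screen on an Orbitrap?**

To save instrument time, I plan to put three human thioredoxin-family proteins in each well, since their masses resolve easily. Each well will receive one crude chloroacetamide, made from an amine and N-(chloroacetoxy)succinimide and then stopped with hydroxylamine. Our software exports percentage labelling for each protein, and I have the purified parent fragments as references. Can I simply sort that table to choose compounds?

Each exported percentage is an adduct's intensity divided by that protein's total intensity, measured after exposure to everything in the crude mixture. That includes hydroxylamine, which can make a protein's signal collapse. Your software may then report a ratio of noise while the other family members look healthy. Relatedness does not predict tolerance, and too little is known to say whether your proteins are vulnerable.

**Test them individually before pooling.** Give each one DMSO, hydroxylamine alone, quenched amine-free reaction and unquenched amine-free reaction, using the actual assay buffer, time and temperature. Inspect absolute intensity alongside mass and adducts.

Proteins that retain signal can share a quenched pool. Run sensitive ones separately without quench, provided their unquenched blank remains largely unmodified. Chloroacetylation shows up as increments of roughly 76 Da. If neither condition works, cut back the ester or purify the library.

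For synthesis, add 20 µL of 10 mM amine in DMSO to 20 µL of DMSO holding two equivalents of ester and three of diisopropylethylamine. Include wells with just DMSO and just reagents. Allow an hour and measure conversion by LC-MS. Immediately before screening, quench a separate portion for the tolerant pool, using the hydroxylamine level you checked.

Dilute the products from a nominal 5 mM to 50 µM with 0.5–1 µM protein in 25 mM HEPES pH 7.5 and 50 mM NaCl. Read them after 24 hours at 4 °C. Unquenched ester is at most 50 µM × (2 − fractional conversion), and the reagent-only wells show how much labelling it causes.

Now sort, but only within one protein and quench condition. Choose expected single adducts that beat the purified parent at the same concentration, and remove multiple labellers. Confirm your choices with purified compounds. Differences between quenched and unquenched wells cannot demonstrate selectivity, so test that independently, for example by competition in lysate.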